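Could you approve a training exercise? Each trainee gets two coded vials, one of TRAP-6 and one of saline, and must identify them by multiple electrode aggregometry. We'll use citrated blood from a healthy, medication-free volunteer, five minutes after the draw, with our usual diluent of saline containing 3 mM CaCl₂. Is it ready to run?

Antiplatelet drugs would be the usual concern, but your volunteer takes none.

What catches my eye is a standard recipe used at an unusual setting. Anything tested away from its best conditions can be underrated, as when an acid-loving enzyme that softens leaves looks almost inert in neutral buffer.

Your setting is the sample's age. Calcium helps rested citrated blood, but at five minutes its TRAP response is about 30% depressed, for unknown reasons. The plain-saline response is already full then, and appears larger.

That misleads people who are ranking diluents or applying a cutoff. Your trainees need only distinguish a strong agonist from none, and 70% of a normal response remains unmistakable. Go ahead with your usual diluent. Warm 300 µL with 300 µL of blood for three minutes at 37 °C, add 20 µL from the vial, and record for six minutes.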